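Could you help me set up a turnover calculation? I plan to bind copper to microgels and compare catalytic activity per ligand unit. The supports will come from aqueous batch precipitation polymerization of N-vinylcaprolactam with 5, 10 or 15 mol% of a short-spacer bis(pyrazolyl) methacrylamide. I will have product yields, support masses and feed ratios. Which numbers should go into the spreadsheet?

Divide product moles by ligand moles measured with proton NMR. In your polymerization, short-spacer pyrazole methacrylamides reach about twice their feed, at worst forming pure comonomer particles at 15 mol%, so feed-based turnovers come out inflated.

Before adding copper, dialyze, dry and weigh each support, and record its spectrum in CDCl₃ with a known amount of benzyl benzoate. Divide an isolated integral from each by its proton count. Multiply the ligand-to-benzoate ratio by benzoate moles, then divide by sample mass. Use that loading times each reaction's support mass as your denominator.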